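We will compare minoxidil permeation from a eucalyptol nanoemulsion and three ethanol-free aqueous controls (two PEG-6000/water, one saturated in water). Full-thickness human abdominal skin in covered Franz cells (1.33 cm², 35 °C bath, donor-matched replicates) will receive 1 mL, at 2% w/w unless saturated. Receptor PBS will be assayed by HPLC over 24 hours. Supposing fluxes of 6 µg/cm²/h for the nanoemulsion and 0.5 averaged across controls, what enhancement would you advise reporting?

Two of the three controls leave PEG-6000 on the skin for 24 hours, so it is worth asking whether they move the baseline. To do so appreciably, the polymer would have to enter the stratum corneum, extract its lipids or dry it out. At about 6,000 Da and very hydrophilic, it barely enters intact skin and is a poor lipid solvent. Any osmotic effect should be modest in these aqueous vehicles, and 1 mL over 1.33 cm² in covered cells keeps the skin well hydrated in every group. The saturated water control also provides a PEG-free reference on the same donors' skin. PEG is therefore very unlikely to account for a gap of this size.

I would report an approximately 12-fold enhancement in minoxidil flux over the ethanol-free aqueous controls (6 divided by 0.5). Take the fluxes from the linear portion of the cumulative permeation curves, list each control's value, and give a confidence interval from the donor-matched ratios. Attribute the enhancement to the eucalyptol nanoemulsion as a whole formulation.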